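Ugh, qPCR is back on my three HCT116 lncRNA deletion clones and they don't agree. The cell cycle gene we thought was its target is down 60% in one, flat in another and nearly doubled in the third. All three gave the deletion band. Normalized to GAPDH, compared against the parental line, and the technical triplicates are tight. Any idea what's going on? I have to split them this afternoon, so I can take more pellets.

My best bet is ordinary clonal variation, so there's no evidence yet that this gene is a target. HCT116 subclones differ from each other and from the parental pool, and tight triplicates only vouch for your pipetting.

Growth state comes next, because cell cycle transcripts track confluence and feeding. The clones may also not all be nulls, since a deletion band can coexist with an intact or inverted allele. GAPDH could be shifting too.

This afternoon, note each line's confluence, take separate DNA and RNA pellets including parental, and freeze a vial of each. Seed about 200,000 cells per well in six-well plates and harvest at 48 hours, around 50 to 70% confluent. Repeat over three passages.

First run PCR inside the deleted region and qPCR for the lncRNA itself, and set aside any clone retaining either. Then remeasure the target in the matched cultures against two more references, such as TBP and RPLP0, alongside MKI67 and CCNB1. If those two move with your target, you're probably measuring proliferation.

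If true nulls still disagree, use CRISPRi or two independent antisense oligos in the parental pool, which avoids cloning altogether. Any further clone comparisons need several control clones taken through the same procedure.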